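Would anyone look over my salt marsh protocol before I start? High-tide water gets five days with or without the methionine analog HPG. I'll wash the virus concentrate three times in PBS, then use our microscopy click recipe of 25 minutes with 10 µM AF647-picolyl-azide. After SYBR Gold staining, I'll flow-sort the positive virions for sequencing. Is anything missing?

You're moving a faint target to a different detector. A camera can gather light for a long exposure, but a sorter gets microseconds, so something visible on a slide may disappear in flow. Your virions could fall among the negatives, making a productive marsh look quiet.

I'd change the click to six hours without oxygen and drop the dye a hundredfold, to 0.1 µM. That can boost brightness and cut background, with DNA still suitable for sequencing. Use argon-bubbled reagents at 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM fresh ascorbate, in dark, sealed, nearly full tubes at room temperature.

Some waters do manage with less time, so compare 30 minutes with six hours at fixed settings, each against its own no-HPG control. Stay with six unless the short reaction clearly resolves your virions.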